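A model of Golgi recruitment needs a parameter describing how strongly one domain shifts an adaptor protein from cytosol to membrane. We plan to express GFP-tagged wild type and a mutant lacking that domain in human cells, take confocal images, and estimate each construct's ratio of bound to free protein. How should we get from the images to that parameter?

Most people would first measure stained cells. Let B be Golgi-bound protein and C the remainder, assumed cytosolic. If processing and detection register fractions p and q of those pools, the apparent ratio is (p/q)(B/C). Nothing guarantees that p/q equals one or matches between constructs. Weak targeting can look normal after processing, and real targeting can vanish, so the model could inherit either error.

Imaging live removes the processing. Express both constructs at comparable, near-endogenous levels, mask the Golgi with an independent marker, subtract background, and measure S = summed Golgi fluorescence / summed cell fluorescence in 20–30 cells each, across transfections.

Now assume that fluorescence is proportional to protein and that unbound protein spreads like free GFP, whose measured share is v. Then S = (B + vC)/(B + C), which rearranges to B/C = (S − v)/(1 − S). A value near zero does not exclude weak binding.

Because labs obtain different results with fixed cells, check any such values against live ones. Give the model the live mutant ratio divided by the live wild-type ratio.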